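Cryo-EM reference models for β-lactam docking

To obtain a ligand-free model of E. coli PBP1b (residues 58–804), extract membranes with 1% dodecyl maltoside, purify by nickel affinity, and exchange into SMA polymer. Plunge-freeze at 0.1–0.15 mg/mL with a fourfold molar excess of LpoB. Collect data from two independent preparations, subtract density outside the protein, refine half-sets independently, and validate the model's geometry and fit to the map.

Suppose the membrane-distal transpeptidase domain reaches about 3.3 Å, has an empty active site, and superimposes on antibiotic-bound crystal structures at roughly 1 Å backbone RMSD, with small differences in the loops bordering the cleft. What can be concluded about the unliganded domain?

The unliganded transpeptidase domain has essentially the same fold and cleft architecture as the antibiotic-bound domain. Under these conditions the site is largely preformed, and β-lactam binding needs no large rearrangement within the domain. The model is a reasonable ligand-free reference for docking.

A backbone RMSD of roughly 1 Å is about what one expects between independent structures of the same domain when one is determined at 3.3 Å. That resolution is sufficient to trace the chain and place most larger side chains, and a well-occupied antibiotic would normally be visible. The small loop differences are compatible with local flexibility or modest adjustment on binding, but they are close enough to the coordinate uncertainty that they do not establish an induced fit.

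Could the SMA have imposed this conformation? The polymer surrounds the transmembrane helix and associated lipid, next to the glycosyltransferase domain, whereas the transpeptidase domain is a separately folded unit several nanometres away in solution. To mislead us, SMA would have to distort that distant domain into a shape that happens to match crystal structures obtained without the polymer. Their close agreement is good evidence that no meaningful distortion has occurred.

For docking, use the domain as modelled, allowing some flexibility in the bordering loops and in side chains with weak density, and use the antibiotic-bound structures to check the poses obtained at the catalytic serine.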